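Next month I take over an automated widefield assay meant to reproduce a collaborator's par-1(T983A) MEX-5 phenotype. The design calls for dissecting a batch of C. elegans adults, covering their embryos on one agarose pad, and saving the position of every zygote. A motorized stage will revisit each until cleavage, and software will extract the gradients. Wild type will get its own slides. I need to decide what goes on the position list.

Saving every zygote would mix embryos that polarized in the worm with ones that polarized under glass. This mutant can give uneven results when compressed. Mechanical interference with polarization is one candidate, while early dissection, longer in buffer and repeated exposures are others, and I can't pick a winner from my desk. Nor can I count on the control slides to subtract it away.

I'll give both strains a trial run, mounted before or during migration, on pads or with spacers taller than the eggs. Altered means or scatter only on pads would suggest pressure. The same in early embryos on both mounts would suggest handling or time outside.

My opening remedy would be a transmitted-light sweep right after covering. A position gets saved only if the maternal pronucleus is already moving toward the paternal one, however clearly both show. No adding stragglers later, and no peeking at fluorescence. The software must use pronuclear meeting, as mutant gradients flatten further in mitosis.

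I'll book the trial first, and restrict both strains' lists this way if early embryos differ.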